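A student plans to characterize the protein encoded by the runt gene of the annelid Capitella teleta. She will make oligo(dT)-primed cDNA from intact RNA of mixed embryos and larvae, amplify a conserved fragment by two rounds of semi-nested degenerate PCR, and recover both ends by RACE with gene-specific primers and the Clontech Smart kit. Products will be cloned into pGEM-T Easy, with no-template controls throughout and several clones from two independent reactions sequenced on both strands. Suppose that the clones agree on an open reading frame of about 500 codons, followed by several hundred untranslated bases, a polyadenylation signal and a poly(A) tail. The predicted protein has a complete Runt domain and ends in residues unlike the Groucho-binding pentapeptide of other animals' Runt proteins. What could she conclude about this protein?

Let's follow the message and see where we could lose its ending. Oligo(dT) can prime at an internal A-rich stretch, giving a shortened 3' RACE product. But priming within the coding region would leave a reading frame running straight into the tail. Here we have a stop codon, several hundred untranslated bases and a polyadenylation signal before the tail. Even mispriming within that untranslated region would leave the protein unchanged.

Next, reverse transcription, PCR or cloning could introduce a false stop or frameshift. We would need the same error in several clones from independent reactions, read on both strands, which is very unlikely. We can also translate the downstream sequence in all three frames to look for a displaced VWRPY.

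Finally, we might have amplified one splice form and left another behind, since RACE favours short, abundant products. That would limit what we say about every product of the gene, but the recovered transcript would still be real. About 500 codons is also an ordinary length for a complete Runt protein, so nothing here suggests a shortened form.

She can reasonably conclude that Capitella expresses a transcript encoding a Runt protein that really lacks the usual C-terminal VWRPY-type motif. Its complete Runt domain predicts DNA binding and partnership with CBFβ, while the canonical route for recruiting Groucho is probably absent. She cannot conclude that it never binds Groucho or cannot repress transcription, which would need functional tests, and she should inspect the genomic locus before claiming that no isoform carries the motif.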